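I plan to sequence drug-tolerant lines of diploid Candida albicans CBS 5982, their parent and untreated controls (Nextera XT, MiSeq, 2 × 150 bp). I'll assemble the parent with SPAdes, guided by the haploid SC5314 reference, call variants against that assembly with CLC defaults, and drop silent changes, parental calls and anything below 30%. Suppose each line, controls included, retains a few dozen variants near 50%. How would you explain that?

The telling detail is that the untreated controls carry as many variants as the tolerant lines, all near 50%. That is the frequency of a heterozygous site, and C. albicans typically has tens of thousands of them. Your assembly collapses the two homologues into one sequence, so at each such site about half the reads will disagree with it.

Subtracting parental calls should remove most of these, but only where the caller actually reported the variant in the parent. Nextera XT coverage is uneven, and a real parental allele can be missed through low depth, poor mapping or a chance dip below the frequency threshold. If it is then called in a descendant, it looks new. With very roughly ten thousand protein-changing heterozygous sites, missing only 0.3% leaves thirty. Your 30% cutoff will not remove them, because they really are present in half the reads.

New mutations would also be heterozygous, so frequency alone cannot separate the two explanations, but the numbers can. At a rough rate of a few times 10⁻¹⁰ per base per generation across 29 million diploid bases, you would expect about one mutation per hundred generations. A few dozen coding changes in an untreated line would take thousands of generations.

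These are therefore most likely inherited heterozygous sites that were missed in the parent, and they should not be counted as mutations linked to tolerance. Expect many to recur at identical positions in independent lines. Genotype all samples jointly as diploids, inspect the parent's raw reads at every candidate, and keep a site only if the parent has good coverage and essentially no reads supporting the variant. Confirm survivors by Sanger sequencing of both parent and line. Assess loss of heterozygosity and chromosome copy number separately, since both commonly underlie drug tolerance in Candida and your subtraction would discard that evidence.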